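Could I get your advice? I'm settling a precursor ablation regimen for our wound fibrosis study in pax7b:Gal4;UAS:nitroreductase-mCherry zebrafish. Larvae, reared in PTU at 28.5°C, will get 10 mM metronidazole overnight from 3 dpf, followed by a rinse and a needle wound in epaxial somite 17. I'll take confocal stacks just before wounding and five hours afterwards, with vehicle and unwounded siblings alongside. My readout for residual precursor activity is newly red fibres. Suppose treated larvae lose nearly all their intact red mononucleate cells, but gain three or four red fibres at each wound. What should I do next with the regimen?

Your next step depends on whether a fibre can turn red within five hours without help from a living precursor. The tempting interpretation is that a few cells escaped metronidazole and repaired the wound. Escape is possible, since Gal4/UAS expression is variegated, but the cells most likely to escape are those with little nitroreductase, and because the enzyme is fused to mCherry, they also have little red protein to donate.

Timing makes that interpretation harder still. Precursors have to respond, migrate and fuse, and their contribution to larval repair builds over the following day or two. A bright cell already beside a fibre could label it quickly, but you would have removed nearly all of those. A dim survivor would need to fuse and then make and mature enough mCherry to fill a large cytoplasm. Three or four such events at every wound by five hours would be surprising.

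Could you be seeing phagocytes full of red corpses, or pigment? Phagocytes should look lumpy and vacuolated in your stacks, easily distinguished from fibres spanning a somite. PTU leaves xanthophores, but they lie superficially and would appear before wounding too.

The explanation I cannot dismiss is the injury itself. Overnight killing leaves debris in which mCherry can remain fluorescent, and your needle then tears that material and neighbouring fibre membranes together. Breached fibres could take up released protein, including protein from previously labelled fibres. Damaged fibres can also contract, concentrating faint existing signal, or become autofluorescent. Unwounded siblings would miss all of this, while vehicle siblings lack the ablation debris.

I would keep the regimen unchanged, since a harsher exposure risks toxicity that could distort your fibrosis results. I am fairly confident these early fibres do not demonstrate residual activity, though less sure how they become red. Reimage the same larvae at about 48 hours, using the five-hour stack as your baseline, and judge the ablation by returning mononucleate cells and additional intact red fibres relative to vehicle.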